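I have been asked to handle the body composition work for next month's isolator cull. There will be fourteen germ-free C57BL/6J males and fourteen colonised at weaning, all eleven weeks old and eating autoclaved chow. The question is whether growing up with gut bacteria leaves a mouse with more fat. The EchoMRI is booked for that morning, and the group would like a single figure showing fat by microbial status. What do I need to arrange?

My first thought is to plot the scanner's fat values, but half these animals will have a caecum of about 3 g, against the usual 0.5 g. In germ-free mice, scanned fat falls by anything from a twentieth to a half after death and caecum removal, and the two readings correlate poorly. The machine probably counts a varying portion of the contents as fat, although death, dissection or fat lost with the organ could contribute. Even matching group means would not show that our mice are equally fat.

Can I correct it? Taking caecal weight off body weight does nothing to the fat value. Rescanning the carcass is no dependable answer, since conventional mice read fatter after that dissection, for reasons nobody has established.

So I need to weigh fat depots, and I need a partner, because one look at the caecum would tell me the group.

1. Beforehand, I will write down the anatomical boundaries of each depot.
2. Out of my sight, my partner will weigh each mouse at the cull, remove and weigh its full caecum, and hand me a coded carcass.
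3. I will dissect and weigh the interscapular brown, inguinal white and visceral white fat.
4. Once the codes are opened, I will compare each depot in grams.
5. I will check whether the groups differ in body size. If they do, I will start with depot mass = intercept + group effect + slope × size.

For size, I will use body mass minus the caecum, since about a tenth of a germ-free mouse's total weight is caecum. Live-scan lean mass would also serve, as it falls fairly consistently across groups when the caecum comes out.

Dissection captures only some of the fat and is not proven more accurate than scanning, but it keeps caecal contents out of the measurement. The figure will show blinded depot weights, labelled as an index of adiposity.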